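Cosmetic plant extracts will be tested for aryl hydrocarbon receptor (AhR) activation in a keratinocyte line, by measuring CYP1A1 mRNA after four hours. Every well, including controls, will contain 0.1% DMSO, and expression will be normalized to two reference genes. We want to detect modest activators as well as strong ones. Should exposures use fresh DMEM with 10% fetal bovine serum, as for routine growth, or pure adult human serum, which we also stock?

Comments: Solvent effects would be most reviewers' first concern, but DMSO is low and matched throughout. The larger issue is that the bathing fluid may carry the very kind of signal being sought, leaving less room for a sample to act. Snail neurons show this when they scarcely respond to added nitric oxide inside their ganglia, where the tissue's own output probably saturates them.

DMEM could be that ambient source here. It would raise control CYP1A1, and modest activators would be the first to disappear.

In HepG2 reporter cells, light-protected DMEM can exceed phosphate-buffered saline (PBS) by roughly 200–300-fold, with 10% fetal serum reducing the excess irregularly. Adult human serum stays close to PBS. It is therefore the better starting choice, though this needs confirming for keratinocyte mRNA.

1. Compare vehicle wells in complete DMEM, human serum and PBS on several days, with and without the AhR antagonist CH-223191 at 10 µM.
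2. Adopt human serum if its baseline is low, reproducible and little changed by antagonist.
3. Rinse away growth medium, then expose triplicates for four hours, including a known agonist.
4. Retest the main hits in PBS, and report activity by fluid, because the strongest extract in one may not lead in the other.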